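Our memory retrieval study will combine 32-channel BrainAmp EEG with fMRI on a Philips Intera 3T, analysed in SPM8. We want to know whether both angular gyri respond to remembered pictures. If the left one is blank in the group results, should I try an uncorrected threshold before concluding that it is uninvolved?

Best answer: Loosening the threshold is the usual move, but it cannot reveal voxels that were never tested. On your setup, left parietal cortex can be dark enough for SPM to drop it, and one affected participant removes it for everyone. Inspect the masks and mean images first. If usable cortex is missing, multiply each person's normalised, smoothed volumes by the group mean image divided by their own, avoiding near-zero denominators, and refit. That is workable, though not demonstrably better than changing the mask. Interpret the left gyrus only after confirming it is covered.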